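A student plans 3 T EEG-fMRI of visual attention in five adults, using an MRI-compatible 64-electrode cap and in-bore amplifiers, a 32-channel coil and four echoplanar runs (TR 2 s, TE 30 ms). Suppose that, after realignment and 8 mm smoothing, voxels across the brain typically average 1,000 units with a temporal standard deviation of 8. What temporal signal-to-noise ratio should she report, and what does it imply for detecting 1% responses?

Temporal signal-to-noise ratio is a voxel's mean signal divided by its standard deviation over time, which here is 1,000 / 8 = 125.

Could the EEG equipment make that figure misleading? Electrodes and leads can disturb the magnetic and radiofrequency fields, but with MRI-compatible equipment at 3 T the strongest effects lie near the scalp, and losses in the brain are usually modest. More decisively, her numbers come from images acquired with the equipment in place. Any loss is already included, so no correction is needed, and 125 is a respectable value for smoothed 3 T data.

A 1% response is 10 units, or 1.25 times the noise in a single volume, so detection depends on averaging. For illustration, a five-minute run gives 150 volumes. Split equally between task and baseline, these give a standard error for the difference of 8 × √(2/75), about 1.3 units, and a t value near 7.7. Autocorrelated noise and the sluggish haemodynamic response might reduce that to roughly 4 to 6, while combining four such runs would approximately double it. Brief, isolated events would give less power. These estimates apply within each participant, and five adults will support only limited population claims.

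She should report a typical temporal signal-to-noise ratio of 125 after realignment and 8 mm smoothing, which is ample to detect 1% responses in individuals over four runs of an efficient design.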